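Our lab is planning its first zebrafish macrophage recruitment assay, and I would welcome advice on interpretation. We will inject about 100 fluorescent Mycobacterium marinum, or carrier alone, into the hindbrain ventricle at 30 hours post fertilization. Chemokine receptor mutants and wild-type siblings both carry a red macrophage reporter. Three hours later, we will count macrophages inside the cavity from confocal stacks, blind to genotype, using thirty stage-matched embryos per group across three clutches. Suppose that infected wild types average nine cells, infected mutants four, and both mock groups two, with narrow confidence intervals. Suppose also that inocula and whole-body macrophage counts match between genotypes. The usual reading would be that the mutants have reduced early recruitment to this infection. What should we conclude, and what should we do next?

Subtracting the mock counts, infection brings in seven extra macrophages in wild types and two in mutants. That is roughly 2.3 against 0.7 cells an hour, a reduction of about 70 percent. I want to see whether anything other than recruitment could plausibly produce it.

Could the mutants run out of cells? From what I know of embryos at this age, they have several dozen macrophages, many over the yolk and in the head. Seven is a modest share, and whole-body counts match, so a shortage fails as an explanation. Those matching counts also argue against a dimmer reporter. Stage matching deals with general developmental delay, and equal mock counts give no sign of a different resident population or response to the needle.

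Might the stimulus diverge after injection? The inocula match, and M. marinum takes many hours to double, so three hours leaves little room for unequal growth. Macrophage division is likewise too slow to turn two cells into nine. Death of infected cells generally takes much longer at this dose, which makes selective loss an unlikely source of the gap. Counting was blind and spread across three clutches, so I have no good reason to blame the scorer or one unusual family.

Then there is travel time. At a few micrometres a minute, a macrophage covers a few hundred micrometres in three hours, about the length of the journey. Mutant cells that move slowly, steer poorly or start farther away could all arrive in smaller numbers, and might catch up later. But each of those would be a mechanism of reduced early recruitment. They would only threaten a claim about bacterial sensing specifically, or a lasting defect, and neither is being made.

I am confident in the ordinary reading, that the mutants recruit fewer macrophages to this infection in the first three hours. The lab should run the assay as designed and report that if these numbers appear. The natural next experiment is time-lapse imaging over the same window, to learn why fewer cells arrive.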